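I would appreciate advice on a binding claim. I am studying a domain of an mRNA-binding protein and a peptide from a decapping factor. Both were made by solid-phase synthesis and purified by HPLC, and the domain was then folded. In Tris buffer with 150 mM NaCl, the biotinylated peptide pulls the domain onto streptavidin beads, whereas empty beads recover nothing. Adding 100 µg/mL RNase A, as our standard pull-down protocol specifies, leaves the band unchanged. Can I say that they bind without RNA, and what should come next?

Yes, that reading is sound. An unchanged band deserves suspicion when the complex comes from cells, because native mRNA and protein can pack closely enough to keep RNase A out at ordinary salt. For such material, one also digests at 450 and 600 mM NaCl alongside enzyme-free controls. Your two components were chemically synthesized and mixed in a defined buffer, so there is no transcript to bridge them. Digesting in higher salt would have nothing to uncover.

Spend the effort on the usual tests of specificity and affinity. First, repeat the pull-down with independently prepared mixtures, keeping the empty beads and adding a scrambled peptide control. Next, check that excess unbiotinylated peptide competes the domain off the beads. Then measure a dissociation constant by fluorescence polarization or calorimetry.

If those tests support specific binding, state that the domain and peptide interact directly in vitro without RNA. Whether the full-length proteins associate in the same way inside cells is a separate question.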